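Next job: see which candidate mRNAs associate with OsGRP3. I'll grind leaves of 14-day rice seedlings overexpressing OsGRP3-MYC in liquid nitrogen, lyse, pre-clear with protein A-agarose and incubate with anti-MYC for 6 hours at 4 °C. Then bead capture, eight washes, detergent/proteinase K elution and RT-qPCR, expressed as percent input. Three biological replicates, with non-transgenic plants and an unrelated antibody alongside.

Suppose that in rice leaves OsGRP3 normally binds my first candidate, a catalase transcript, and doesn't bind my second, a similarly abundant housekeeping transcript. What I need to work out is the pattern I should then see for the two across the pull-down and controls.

There is no crosslinking step, so this is a native pull-down, and overexpressed OsGRP3 has six hours in which it could release RNAs or pick up new ones in the lysate. To erase the difference between my candidates, that exchange would have to be largely indiscriminate. The protein keeps its binding preferences after lysis, however, and eight washes should remove most weak contacts. The transcripts are also similarly abundant, so neither has much advantage in chance encounters. Exchange might lift the housekeeping signal a little, but is unlikely to change the ranking.

The catalase transcript should therefore give a clearly higher percent input with anti-MYC from OsGRP3-MYC plants than in either control, consistently across the three replicates. It should sit at background both with anti-MYC from non-transgenic plants, whose OsGRP3 has no tag, and with the unrelated antibody.

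The housekeeping transcript should be at or near background in all three pull-downs, although both transcripts should amplify readily from the inputs. Background will probably mean a late Ct, since beads always retain a little RNA.

I'll adjust each input Ct for the fraction saved, calculate percent input as 100 × 2^(adjusted input Ct − IP Ct), and compare replicates on a log scale. Using each sample's own input accounts for any change in catalase expression in the transgenic plants. Of the six combinations, just one should stand out: catalase in the anti-MYC pull-down from the tagged line.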